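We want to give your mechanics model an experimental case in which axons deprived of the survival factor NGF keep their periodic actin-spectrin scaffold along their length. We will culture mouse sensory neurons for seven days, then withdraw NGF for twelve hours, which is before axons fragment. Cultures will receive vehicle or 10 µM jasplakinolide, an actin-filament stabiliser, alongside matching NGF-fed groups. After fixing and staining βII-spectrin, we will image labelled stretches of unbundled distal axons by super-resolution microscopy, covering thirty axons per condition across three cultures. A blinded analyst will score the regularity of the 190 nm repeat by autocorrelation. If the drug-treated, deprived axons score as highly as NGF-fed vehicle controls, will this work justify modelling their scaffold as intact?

The model needs a scaffold that persists along the axon, whereas autocorrelation measures how regularly spectrin is spaced wherever it is present. Because the score is normally scaled to the signal's own variance, a lattice that has lost some spectrin evenly can still score well. Complete local loss is harder still to catch, since a stretch without spectrin is dark and would not be chosen as a labelled stretch. Blinding the analyst cannot recover regions that were never imaged.

Jasplakinolide could plausibly produce this situation. It stabilises actin filaments, but does not directly protect spectrin from proteolysis or detachment during deprivation. Suppose it preserved ninety per cent of the lattice, with the rest lost in scattered gaps. The sampled stretches could match controls exactly. Mechanically, however, successive segments carry tension in series. If a tenth of the length were a hundred times softer, total compliance would be 0.9 plus 10, or about eleven times normal. A modest unseen loss could therefore dominate the model, and an unfragmented axon does not exclude it, because membrane and microtubules can span such gaps.

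Two other concerns carry less weight. Jasplakinolide competes with phalloidin for actin, but spectrin immunostaining avoids that interference. The drug might also sharpen periodicity regardless of NGF, but the fed, drug-treated group will reveal that. As for precision, three cultures limit how closely equality can be established, though a large fall in regularity should be evident.

Matching scores would therefore support preserved periodicity in the spectrin that remains, but would not justify modelling the scaffold as intact. Patchy loss is a credible risk rather than a certainty, although the measurement's blindness to it is clear. Choose and trace axons using an independent membrane or tubulin stain, then measure spectrin intensity and gap lengths along the whole traced length under identical imaging settings. Treat the scaffold as continuous only if those measurements also match the fed controls.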